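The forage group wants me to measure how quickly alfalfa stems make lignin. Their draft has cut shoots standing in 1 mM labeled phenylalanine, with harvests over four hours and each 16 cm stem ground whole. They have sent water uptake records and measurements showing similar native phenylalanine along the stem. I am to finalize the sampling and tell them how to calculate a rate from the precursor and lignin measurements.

Phenylalanine fed through a cut end can stay concentrated near that end even when native pools are uniform. In Arabidopsis, free label drops some twenty- to thirtyfold beyond the first 2 cm, probably because the lignifying base consumes it. If alfalfa behaves similarly, grinding 16 cm would blend one well-labeled piece with seven barely labeled ones. The uptake records only tell me the most label a shoot could contain.

I cannot assume the same profile in a legume, so I will first assay labeled and unlabeled pools in successive rinsed 2 cm pieces, centering upper standards at a twentieth of the basal level.

If the drop is there, each replicate will be about ten basal pieces. My rate will be the slope of released labeled monomers over time, multiplied by our measured ratio of total lignin to released monomers. I will follow pool sizes alongside the labeled fraction.

I also want lower doses included, since 1 mM may itself drive lignification above its native rate.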